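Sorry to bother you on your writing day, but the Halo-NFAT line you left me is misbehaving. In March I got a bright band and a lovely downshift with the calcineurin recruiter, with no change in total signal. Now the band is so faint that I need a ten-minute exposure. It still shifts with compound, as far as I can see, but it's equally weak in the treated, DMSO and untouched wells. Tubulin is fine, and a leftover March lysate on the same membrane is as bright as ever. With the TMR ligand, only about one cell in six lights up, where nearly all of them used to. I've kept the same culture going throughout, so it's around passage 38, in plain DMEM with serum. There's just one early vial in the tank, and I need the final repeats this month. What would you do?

I'd thaw the early vial now and do the final repeats on those cells. After so long without selection, your culture has almost certainly silenced the construct or been overgrown by cells that don't express it. The bright March lysate clears the antibody and transfer, the weak untreated wells clear the compound, and the surviving shift suggests that the recruiter still works.

- Thaw into a T25 with antibiotic-free medium, and keep it apart from the old culture, with its own bottles. Test both for mycoplasma.
- After two or three days of recovery, put part of it under selection. Check the plasmid map and line records for the drug and dose, and keep an unselected flask until you know it copes.
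- Check a sample with TMR ligand and blot it beside the March lysate. You want nearly all cells positive and a comparable band.
- Freeze two or three vials at the first opportunity, then about ten as it expands. You should be ready for experiments in 10 to 14 days.

Keep the old culture as insurance, freezing some today and putting a flask under selection. Resistant cells don't always express the fusion, so judge it by TMR. If the thaw fails, sort the TMR-positive cells as a pool, since one in six is plenty. The ligand blocks the tag permanently, so give them several days to make fresh protein before adding recruiter. Transient transfection of the parental line is the quickest last resort, though I'd report those repeats separately.

I wouldn't use the passage 38 cells as they stand for final figures, because the band is too weak to quantify well. While the new ones grow, get your compound aliquots ready and plan three repeats from separate splits, which can fit into a week. From then on, maintain selection and go back to a fresh vial every ten passages or so. And it's no bother, you'd already done exactly the right controls.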